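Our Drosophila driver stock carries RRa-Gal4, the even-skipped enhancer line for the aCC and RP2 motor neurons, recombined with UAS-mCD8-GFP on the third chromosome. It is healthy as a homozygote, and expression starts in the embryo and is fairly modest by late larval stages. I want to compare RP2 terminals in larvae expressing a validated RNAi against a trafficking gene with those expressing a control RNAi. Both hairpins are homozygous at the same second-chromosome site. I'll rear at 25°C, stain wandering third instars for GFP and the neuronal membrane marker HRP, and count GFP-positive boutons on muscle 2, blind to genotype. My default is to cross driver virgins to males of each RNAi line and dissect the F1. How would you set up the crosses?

The proposed cross is well matched genetically. The hairpins share an insertion site, the mothers are identical, and both groups carry the same number of UAS transgenes, so position effects and competition for Gal4 should not separate them. Blinding covers scorer bias.

However, every F1 larva will have only one copy of the driver and reporter, whereas the stock with already modest late expression has two. Embryonic onset gives the hairpin time to act, but does not guarantee sustained knockdown, and validation of the hairpin does not establish its strength at this Gal4 dose. Fainter labeling might seem harmless because it affects both groups, but that holds only if GFP reports boutons equally well in each.

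Here it may not. mCD8-GFP is a membrane protein that must pass through the secretory pathway and reach the terminal, and the knockdown targets trafficking. Reduced delivery could push already dim boutons below detection, producing an apparent loss of boutons in an intact arbor. Blinding would not prevent that. HRP provides a much brighter outline, but also labels the other motor terminals on muscle 2, so enough GFP is still needed to identify RP2.

Keeping two copies of the driver chromosome should improve both labeling and knockdown. It costs a few generations, but the homozygote is healthy and the hairpins are on a different chromosome, so no recombination is required.

I would therefore use balancers to build, for each hairpin, a stock carrying it on the second chromosome with RRa-Gal4, UAS-mCD8-GFP homozygous on the third. Cross those males to driver virgins at 25°C, giving larvae with one hairpin and two driver-reporter copies, and select against a larval-marked balancer if the hairpin cannot be kept homozygous. Because extra GFP will not remove a trafficking bias, use it to identify the RP2 arbor and count that arbor's boutons in the HRP channel.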